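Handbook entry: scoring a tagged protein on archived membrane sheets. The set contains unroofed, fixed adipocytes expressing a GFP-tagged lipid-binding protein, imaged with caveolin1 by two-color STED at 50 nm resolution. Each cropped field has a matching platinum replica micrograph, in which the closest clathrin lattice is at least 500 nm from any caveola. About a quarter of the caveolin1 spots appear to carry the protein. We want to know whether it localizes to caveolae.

A hasty report would dismiss this modest overlap as spillover from clathrin. That problem arises when caveolae lie within roughly 100–150 nm of a clathrin edge, where protein on the rim blurs into the caveolar spot. Detecting it normally requires clathrin as a third color. Here the replicas put every lattice at least 500 nm away, ten times the resolution, so the ordinary two-color analysis is appropriate.

1. Detect spots in the caveolin1 channel alone, so that the candidate cannot influence your selection. Check them against the replicas, because caveolin1 also marks some non-caveolar patches.
2. Score each caveola for above-background candidate signal within about 75 nm of its center. This distance covers the caveolar radius with an allowance for blur. The positive fraction is the occupancy.
3. Repeat with randomized positions inside the same membrane area, because an abundant protein will overlap some caveolae by chance. Compare with a uniform membrane marker if one was imaged.
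4. Apply the same scoring to a cavin1 sample. It should mark nearly all caveolae, so a low value points to a labeling or threshold problem.
5. Align and average about 100 caveolae, and compare the radial profiles to see whether the candidate follows caveolin1. Inspect individual spots too, because empty caveolae dilute the average.
6. Report localization to a subset of caveolae if the signal follows them and consistently exceeds chance. Every caveola here is already far from clathrin, so no further stain or split by distance is needed.
7. Confirm with an antibody against the endogenous protein, because tagging and overexpression can change localization.

Limit the conclusion to the bottom membranes of fixed cells, and take any description of shape from the replicas. A negative result would leave transient, sparse, or easily washed-away binding possible.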